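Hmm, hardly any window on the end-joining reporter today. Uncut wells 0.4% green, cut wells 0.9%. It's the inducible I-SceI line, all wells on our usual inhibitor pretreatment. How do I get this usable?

Try it without the inhibitor first. With every well pretreated, you can't tell a failed assay from an inhibitor that is suppressing end joining or raising background. Run vehicle and inhibitor, each with and without induction, using fresh inducer, and read at 72 hours. Include an early-passage culture if you have one.

1. If vehicle restores the window, the pretreatment is responsible. That could be real repair inhibition, but toxicity or reduced I-SceI induction would look similar, so check viable counts and nuclease levels. If the inhibitor is a required background condition, try a threefold dilution series or a pretreatment of just one to two hours. If this same treatment normally leaves a good window, check the stock and dilution.

2. If both arms stay low, suspect weak induction. Titrate fresh inducer, typically 0.1 to 2 µg/mL for a doxycycline system, and replenish it after 48 hours. Check I-SceI by western, or by nuclear staining if it's a receptor fusion. Keep cells subconfluent, and try 96 hours if the signal is still rising.

3. If induction remains poor, the line may have drifted or silenced a cassette. Transfect a constitutive I-SceI plasmid with a red marker. Good GFP among the red cells points to the inducible system, while little GFP points to the reporter. An early vial is the quickest fix for either.

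4. If uncut wells are above your usual background in both arms, leaky cutting has probably let repaired cells accumulate. Sort GFP-negative cells or thaw fresh ones. Use tetracycline-free serum for a Tet system, or charcoal-stripped serum for a steroid receptor fusion.

5. If uncut wells are high only with inhibitor, the drug itself is adding green cells, which is less common but can hide real inhibition. Subtracting that background is only approximate, so remeasure at 24 hours with a pre-cut, non-replicating end-joining plasmid, normalized to an intact version under each treatment.

Before replating, look at today's live singlets on GFP versus PE, since gating out the autofluorescent diagonal may recover some window. Next time, collect at least 50,000 live cells per well and aim for vehicle wells at least fivefold over uncut. If you need data soon and the reporter itself works, transient I-SceI will keep you going.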